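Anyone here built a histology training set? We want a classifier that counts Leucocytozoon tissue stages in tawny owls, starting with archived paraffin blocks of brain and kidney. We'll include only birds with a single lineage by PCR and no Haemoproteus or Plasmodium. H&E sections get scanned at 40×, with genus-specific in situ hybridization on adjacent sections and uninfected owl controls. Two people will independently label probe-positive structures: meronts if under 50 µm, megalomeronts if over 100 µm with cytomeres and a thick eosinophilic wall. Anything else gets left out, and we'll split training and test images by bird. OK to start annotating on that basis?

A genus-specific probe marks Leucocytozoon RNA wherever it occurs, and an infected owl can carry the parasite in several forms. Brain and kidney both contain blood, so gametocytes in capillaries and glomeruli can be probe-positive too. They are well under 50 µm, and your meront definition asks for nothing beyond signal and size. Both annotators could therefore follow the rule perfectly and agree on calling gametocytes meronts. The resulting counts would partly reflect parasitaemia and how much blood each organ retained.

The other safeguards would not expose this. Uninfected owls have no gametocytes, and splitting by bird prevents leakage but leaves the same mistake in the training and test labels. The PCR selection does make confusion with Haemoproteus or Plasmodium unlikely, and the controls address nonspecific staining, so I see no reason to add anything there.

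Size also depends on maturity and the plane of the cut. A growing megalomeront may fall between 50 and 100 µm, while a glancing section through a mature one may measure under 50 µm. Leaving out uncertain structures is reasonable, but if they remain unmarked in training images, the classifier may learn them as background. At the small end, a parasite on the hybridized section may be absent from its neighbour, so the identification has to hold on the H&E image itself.

Does the large class hold up any better? Its definition looks conventional, and no inspection of your plan would expose the exception, which had to be found experimentally. In tawny owl brain and kidney, many ordinary meronts can pack a blood vessel, forming a mass of roughly 200 to 300 µm with cytomeres and a thick eosinophilic wall. Your rule would call that one megalomeront. The evidence is thin, and how often it happens is unknown.

I would revise both definitions before annotating. Require multiple parasite nuclei or merozoites for a meront, which keeps gametocytes out. For each large structure, search neighbouring levels for a central body, the greatly enlarged host nucleus, and stain an adjacent section for smooth muscle actin, using normal vessels as the reference. Label it a megalomeront only when it occupies one host cell with a central body. Label it an intravascular meront cluster when actin in the wall agrees with vascular features such as a cellular lining, enclosed erythrocytes or branches. Leave everything else unstaged and masked from training and scoring.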